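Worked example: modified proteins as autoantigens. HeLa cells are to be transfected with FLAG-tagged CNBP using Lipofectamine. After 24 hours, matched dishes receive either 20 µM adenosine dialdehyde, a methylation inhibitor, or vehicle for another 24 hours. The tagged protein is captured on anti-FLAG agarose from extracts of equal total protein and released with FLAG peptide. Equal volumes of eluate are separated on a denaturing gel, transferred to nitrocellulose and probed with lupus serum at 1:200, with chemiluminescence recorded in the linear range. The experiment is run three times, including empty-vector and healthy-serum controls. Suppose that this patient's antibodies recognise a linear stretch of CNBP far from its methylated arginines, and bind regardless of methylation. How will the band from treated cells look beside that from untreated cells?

Because the epitope is linear and indifferent to methylation, band intensity should follow the amount of FLAG-CNBP reaching the membrane. The question is whether treatment changes that amount appreciably.

Adenosine dialdehyde inhibits methylation broadly and can slow growth, so treated dishes may yield less protein. Matching total extract protein removes that general loss. A misleading band would require CNBP to fall relative to other proteins, by roughly half for a convincing difference. Both sets of dishes have already expressed it for 24 hours before treatment, and the inhibitor does not directly block transcription or translation. A shift of perhaps tens of percent is plausible, but nothing given points to a large selective loss.

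Recovery should also be similar. Capture and peptide elution depend on the FLAG tag, and typical resin portions bind several micrograms, probably at least as much as a dish supplies. If the resin did saturate, it would tend to equalise the eluates. Each methyl group adds only 14 Da, so even ten would change a roughly 20 kDa protein by under 1%, with little effect on migration or transfer. Detection is in the linear range.

The treated band should therefore appear at essentially the same position and about the same intensity as the untreated band, with no corresponding band in the empty-vector or healthy-serum controls. Reprobing with anti-FLAG would show whether any modest difference simply follows the amount loaded.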